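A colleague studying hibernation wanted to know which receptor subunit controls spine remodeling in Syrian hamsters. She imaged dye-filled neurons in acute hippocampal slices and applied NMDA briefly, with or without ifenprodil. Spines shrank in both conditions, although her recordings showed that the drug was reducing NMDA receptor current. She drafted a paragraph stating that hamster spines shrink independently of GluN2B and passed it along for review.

The conclusion is premature. In mouse slices, shrinkage requires agonist binding and the GluN2B cytoplasmic tail, but no ion flow. Ro 25-6981 can halve the current and leave shrinkage untouched. Ifenprodil occupies the same allosteric site and may fail similarly, so her recordings do not show that the structural signal was blocked.

She should repeat the experiment with conantokin-G, which competes at the GluN2B glutamate site. Slices should receive 2 µM peptide or vehicle for 40 minutes before recording and throughout it. After a 30-minute baseline, she should apply her usual NMDA pulse and compare baseline-normalized spine fluorescence at 50–60 minutes, counting animals as replicates. If the mouse mechanism holds, most of the shrinkage should disappear.

That mechanism needs verifying in hamsters. D-APV should prevent shrinkage and MK-801 should spare it. If MK-801 prevents it, ion flow probably matters and ifenprodil may be informative after all. Finally, conantokin-G also inhibits mixed GluN2A/GluN2B receptors and its selectivity is incompletely characterized, so she should not claim a particular receptor assembly.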